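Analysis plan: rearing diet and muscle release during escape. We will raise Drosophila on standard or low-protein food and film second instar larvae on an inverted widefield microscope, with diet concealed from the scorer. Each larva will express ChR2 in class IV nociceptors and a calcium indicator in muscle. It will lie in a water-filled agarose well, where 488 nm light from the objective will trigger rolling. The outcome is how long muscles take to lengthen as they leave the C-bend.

Sample size will count relaxing views, because this arrangement shows the facing muscles contracting in roughly four rolls out of five, even with directions evenly split. We will first classify about 20 rolls by visible phase, keeping the setup if phases are balanced. If relaxation is scarce, we will provisionally allow six rolls per usable view, and far more larvae, since few roll. Neither far-side lighting nor activation of the downstream Goro neurons is a proven remedy. We will adopt one, for both diets, only if another 20-roll count shows a larger relaxing share.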